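## Few neurons, most of the signal

In adult rat dorsal root ganglion cultures assayed the day after plating, only about one cell in ten is a neuron. Yet wells with most neurons washed out give little oxygen consumption and little extracellular acidification compared with mixed wells. By this test, the non-neuronal cells are minor contributors to both readouts.

Remember this whenever a low neuron count tempts you to purify dissociated ganglia for a metabolic flux assay, or to credit the acidification to glia. Judging by cell numbers can cost you an unnecessary purification or lead you to dismiss a neuronal signal.

The likely explanation is that the neurons are much larger, although washed wells could also understate what the other cells do when neurons are present.

## Wash the neurons out of sister wells

Shortly after plating, wash a few wells repeatedly with medium, which removes most neurons because they grip plastic less firmly than the other cells. The next day, measure both rates in washed and mixed wells on the same plate, then count neurons and total nuclei with NeuN and DAPI staining. For a rough non-neuronal share of each readout, scale the washed-well rate to the number of non-neuronal cells in a mixed well, and divide by the mixed-well rate.

## Assaying without purification

The mixed culture is workable, though not known to be better than purified neurons.

Normalize rates to total nuclei and confirm that your groups have similar proportions of neurons. When neurons supply nearly all the signal, a fall from 10% to 8% neurons alone lowers the normalized rate by about a fifth.

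## When to keep the mixed culture

The small non-neuronal contribution is known for these two readouts after overnight culture with cytosine arabinoside, which curbs the growth of non-neuronal cells. Run the washout before relying on it without that drug, or in other ganglia, species, ages or longer cultures. A treatment could change glial metabolism without changing cell proportions, so include washed wells from both treated and control animals.

Keep the mixed culture if the non-neuronal share is too small to explain your effect. Otherwise, try enriching the neurons, or report the results as mixed-culture data.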